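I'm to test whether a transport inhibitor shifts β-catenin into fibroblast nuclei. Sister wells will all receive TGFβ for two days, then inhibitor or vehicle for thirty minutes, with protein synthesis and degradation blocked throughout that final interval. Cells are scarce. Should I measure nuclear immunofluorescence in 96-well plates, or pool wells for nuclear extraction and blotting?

Either way, I would be inferring location from a signal that also depends on quantity. That goes wrong when one group holds more protein overall. TGFβ can raise β-catenin across fibroblasts without activating Wnt transcription, so against untreated cells I would need nuclear:cytoplasmic ratios and, given the conflicting reports, my own check.

But this artefact needs unequal totals. My wells share the same pretreatment, and during the only interval in which they differ, β-catenin can be neither made nor destroyed. Extra nuclear protein must have come from elsewhere in the cell.

I'll use immunofluorescence, which spares cells and avoids leakage during extraction. I'll segment on DAPI, subtract background, compare nuclear intensity with vehicle within each experiment, and describe an increase as redistribution.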